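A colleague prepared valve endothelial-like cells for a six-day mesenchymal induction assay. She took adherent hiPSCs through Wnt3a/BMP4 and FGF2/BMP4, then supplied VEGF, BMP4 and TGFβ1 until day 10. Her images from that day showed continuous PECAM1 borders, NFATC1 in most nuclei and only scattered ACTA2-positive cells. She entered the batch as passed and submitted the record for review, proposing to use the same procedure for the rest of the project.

The images establish what the cells were on day 10, but the assay needs controls that are still endothelial on day 16. After this three-factor treatment, most cells can lose PECAM1 and NFATC1 over that interval without any inducer. BMP4 and TGFβ1 probably start the very transition being tested, and sparse ACTA2 does not exclude this. Comparing against such controls would understate induction. Without evidence that this batch holds, I recommend remaking it as follows.

1. Keep the existing progenitor stages. On day 4, transfer the cells to Matrigel at 100,000 cells/cm² in E6 plus 100 ng/mL VEGF-165. Include 10 µM Y27632 for 24 hours.
2. Renew the E6 and VEGF every second day through day 10, with no BMP4, TGFβ1 or FGF2. This is the change that matters most.
3. Measure yield by flow cytometry, expecting close to nine in ten cells to carry each of GATA4, PECAM1 and NFATC1. Set aside baseline samples.
4. Hold controls in the same 100 ng/mL VEGF until day 16. Switch induced wells to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.
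5. Compare both day-16 groups with baseline. Controls pass if they preserve cobblestone morphology, PECAM1 and nuclear NFATC1, with no marked gain in COL1A1, POSTN, CDH2 or TWIST1. Expect ACTA2 in around one in seven control cells and about half of induced cells.
6. If the samples are sequenced, confirm that controls group with baseline and away from induced cells.

The record should be signed only after that endpoint comparison, repeated for each new line. The recipe has support from just one line and only through day 16. Experience elsewhere is mixed, with some cultures lasting several passages before they change, so she should also stain uninduced wells at intervals to learn how her own behave.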